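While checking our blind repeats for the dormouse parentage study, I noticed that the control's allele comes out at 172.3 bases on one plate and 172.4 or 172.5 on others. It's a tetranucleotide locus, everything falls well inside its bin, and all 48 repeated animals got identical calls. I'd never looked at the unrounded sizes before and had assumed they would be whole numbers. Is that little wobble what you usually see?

Yes, that's entirely normal. Sizes are interpolated from how fragments migrate against the size standard, so they are rarely whole numbers, and they shift slightly with temperature, polymer and capillary. A spread of 0.2 bases is tiny when alleles are four bases apart, and your 48 matching repeats confirm that the calling is consistent. Carry on with the binned calls for your parentage analysis.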